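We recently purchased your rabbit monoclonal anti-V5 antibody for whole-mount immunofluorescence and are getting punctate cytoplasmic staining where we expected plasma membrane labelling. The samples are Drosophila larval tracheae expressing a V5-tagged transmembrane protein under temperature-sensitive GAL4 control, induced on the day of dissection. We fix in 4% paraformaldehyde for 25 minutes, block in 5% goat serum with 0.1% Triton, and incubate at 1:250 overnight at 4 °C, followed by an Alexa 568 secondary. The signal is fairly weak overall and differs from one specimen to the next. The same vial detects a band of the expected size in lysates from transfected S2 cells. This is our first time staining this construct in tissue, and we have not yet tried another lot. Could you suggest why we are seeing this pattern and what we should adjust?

The most likely cause is that the induction is too short. With Gal80ts, protein can be detectable within a couple of hours, well before it builds up at the membrane, so on the day of the shift much of it may still be in the ER and Golgi. Onset can also be uneven between cells. That would give weak, punctate staining that varies between larvae. Your S2 blot shows that the antibody recognises the tagged protein, so I would not change lots yet.

Timing depends on the tissue, driver and protein, so please try 16 to 24 hours at 29 °C alongside your current induction and unshifted siblings, using larvae of the same stage and keeping the staining unchanged. Include larvae lacking the V5 construct and a secondary-only control. If membrane labelling appears with the longer shift, timing was the problem. A Calnexin co-stain can confirm whether the early puncta are ER, which is easily mistaken for endosomes.

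If the puncta also appear without the construct, they are background. Spin both antibodies for 10 minutes at top speed, compare the primary at 1:500 and 1:1,000, and extend the washes. Signal in the secondary-only control points to the secondary or autofluorescence, which is common in the tracheal cuticle.

If the signal is specific but remains weak or patchy after the longer shift, antibody access may be limiting. Open the larvae fully before fixing, shorten fixation to 15 minutes, and use 0.3% Triton throughout. A junctional or membrane marker will help you recognise surface labelling in these very thin cells.

If longer induction gives bright but still internal staining, the protein itself is probably being retained or endocytosed. Co-staining for ER, Golgi and endosomal markers will distinguish these. For ER retention, try lower expression or move the tag, particularly if it lies beside a signal peptide or C-terminal sorting motif. If V5 is extracellular, staining without detergent tests surface delivery, although the apical surface facing the lumen is poorly accessible.

You can also check the vial by staining your transfected S2 cells alongside untransfected ones. If that gives no specific signal, please send us the lot number and images so we can investigate.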